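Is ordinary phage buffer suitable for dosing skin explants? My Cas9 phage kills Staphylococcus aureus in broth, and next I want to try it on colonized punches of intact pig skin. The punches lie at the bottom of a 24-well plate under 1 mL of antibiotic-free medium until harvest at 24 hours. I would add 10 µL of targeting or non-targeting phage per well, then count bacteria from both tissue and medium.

Yes, buffer is fine. The vehicle becomes a concern on skin exposed to air, where a droplet dries in about 15 minutes and probably leaves bacteria unable to express Cas9. That calls for a hydrogel. Your punches remain submerged, so the cells have water throughout.

Go ahead with equal doses of the two phages, and include buffer-only wells. Add the tissue and medium counts for each well, take log₁₀, and subtract the targeting group's mean from the non-targeting group's. That gives guide-dependent killing in your submerged model.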